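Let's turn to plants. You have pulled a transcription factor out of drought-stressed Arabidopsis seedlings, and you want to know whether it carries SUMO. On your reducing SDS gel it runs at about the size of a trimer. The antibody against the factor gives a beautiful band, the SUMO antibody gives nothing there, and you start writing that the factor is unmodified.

But that trimer survived SDS, and whatever survives SDS may keep one epitope buried while showing you another. So take it apart. Split your beads, prepared with NEM, and keep one share as your usual reference. Give the others a long incubation in reducing 2× SDS loading buffer. There is no established time, so try five minutes to an hour at 95°C. Take the gentlest treatment where the trimer nearly vanishes and the monomer grows. Now probe those released subunits beside your reference and a positive control, looking 15–20 kilodaltons above the monomer for each SUMO.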